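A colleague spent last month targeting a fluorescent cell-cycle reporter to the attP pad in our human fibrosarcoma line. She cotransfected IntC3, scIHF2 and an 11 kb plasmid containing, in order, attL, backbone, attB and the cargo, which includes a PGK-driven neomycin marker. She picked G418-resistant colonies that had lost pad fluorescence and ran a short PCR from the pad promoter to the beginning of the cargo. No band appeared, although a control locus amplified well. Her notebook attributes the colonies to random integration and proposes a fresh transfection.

She should keep the colonies, because her PCR could not detect the likeliest targeted product. It would work if attP had joined attB, or if the donor had shed its backbone before entering. When attL is also on the plasmid, however, IntC3 usually yields whole-plasmid insertions through attL.

Redrawn from that site, her locus reads pad promoter, attP, backbone, intact attB, cargo, attL, pad reporter. The entire backbone lies between her primers.

She can reuse the same DNA. One reaction should combine her promoter primer with a backbone primer, and a second should run from the distal cargo into the pad reporter. Alongside them, she should test both predicted ends of an attB insertion and of a backbone-free insertion, since the preference has been examined in few settings.

Some colonies may still prove untargeted, as drug resistance and lost fluorescence are weak evidence. Positives need subcloning, sequencing of both junctions, internal PCRs and a Southern blot extending into the flank. If she needs entry at attB specifically, she should delete attL before transfecting again.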